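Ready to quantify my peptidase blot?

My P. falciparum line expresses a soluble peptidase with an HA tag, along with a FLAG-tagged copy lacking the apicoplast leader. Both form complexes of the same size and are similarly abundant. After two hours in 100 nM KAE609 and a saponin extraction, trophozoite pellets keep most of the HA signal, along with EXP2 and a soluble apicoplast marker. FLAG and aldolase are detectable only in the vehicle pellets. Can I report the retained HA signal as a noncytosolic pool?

Yes, you can use the samples you have. The usual worry at 100 nM is that a cytosolic protein may leak less easily than aldolase and sit in the pellet looking organellar. When aldolase is the only evidence of extraction, you need a 1 µM sample before interpreting what is left.

Your FLAG result settles that question. It represents the same peptidase in the cytosol of the same cells, and it came out completely. This dose is therefore sufficient for your protein, and trapped cytosol is not a plausible source of the HA band. The retained luminal marker also indicates that the apicoplast kept its contents.

Measure unsaturated bands, take HA over EXP2 for the drug-treated pellet, and divide by the corresponding vehicle value. Report that figure across your biological replicates, and show the FLAG panel next to it. Describe the pool as organellar or membrane-associated, since a blot cannot tell you which compartment holds it. To name the apicoplast specifically, add microscopy with an apicoplast marker.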